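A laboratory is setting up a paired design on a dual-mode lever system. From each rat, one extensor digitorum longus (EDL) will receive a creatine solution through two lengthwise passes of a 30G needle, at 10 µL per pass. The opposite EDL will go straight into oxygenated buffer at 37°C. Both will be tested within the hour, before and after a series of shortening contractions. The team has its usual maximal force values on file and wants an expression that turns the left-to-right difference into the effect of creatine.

A quick left-to-right comparison would blame creatine for a force loss of roughly 30% that an empty needle would also cause. Pairing removes differences between rats, but only one side has been punctured.

Let U be untreated maximal specific force. Let p, f and a be the fractions remaining after puncture, fluid and agent. Each preparation adds one factor:

- Needle-only force is N = U × p.
- Vehicle force is V = U × p × f.
- Creatine force is A = U × p × f × a.

The proposed ratio A/U therefore equals a only if p × f is 1. The needle's small cross-section makes that seem reasonable, yet p is about 0.7, while f is near 1 for 20 µL of saline. One untested explanation is that a lengthwise track crosses many short, oblique fibers and disables each one.

The procedure follows from these equations.

1. Predict V as 0.7 times the force on file.
2. Pilot untreated, needle-only and vehicle muscles with equal handling times. Calculate p = N/U and f = V/N, and replace 0.7 with your V/U.
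3. Confirm that U is normal and V is close to N. If V is much lower, examine the solution and volume.
4. Inject the opposite EDL with vehicle, so that each pair gives a = A/V. Cancellation requires the same number, length and direction of passes. For more force, try fewer or shorter passes before less fluid.
5. Assess damage at 100–200 Hz, since twitches and 60 Hz contractions can miss it.
6. Divide force after the shortening series by that muscle's post-injection baseline. Report N/cm² too, because good retention can coexist with weakness.

The value 0.7 rests on limited evidence and may not apply to other needles, larger muscles or animals allowed to recover.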